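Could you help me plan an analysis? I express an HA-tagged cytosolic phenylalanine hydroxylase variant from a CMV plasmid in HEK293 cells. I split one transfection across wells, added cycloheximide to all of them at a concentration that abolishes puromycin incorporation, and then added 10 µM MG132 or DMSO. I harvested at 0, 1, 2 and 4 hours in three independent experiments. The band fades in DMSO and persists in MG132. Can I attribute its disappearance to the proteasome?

A band's intensity depends on how much protein is made as well as how much is removed. That matters when cells keep translating through a long, high-dose MG132 treatment, because even a CMV-driven transcript can fall and take the protein down severalfold. In your experiment, cycloheximide has stopped translation in both arms. A change in mRNA cannot alter the supply of protein, so you can analyse this as an ordinary chase, without transcript measurements.

1. Quantify the HA band from exposures within the linear range, and subtract the local background. Load equal fractions of each well, and check loading with a total protein stain.
2. Divide each value by the time-zero value from the same experiment to obtain the fraction remaining.
3. Plot the natural logarithm of that fraction against time. If the points are roughly linear, the negative of the slope is the loss rate constant k, and the half-life is ln(2)/k. If the MG132 curve barely declines, report a half-life longer than four hours instead of extrapolating.
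4. Estimate k separately for each arm of each experiment, and compare the paired values. Your sample size is the three independent experiments.
5. Confirm that cells remain attached and viable at four hours. Check the insoluble pellet as well, since aggregation can remove protein from a soluble extract without destroying it.
6. Repeat the chase with epoxomicin, because MG132 also inhibits some other proteases, including calpains and cathepsins.

Your reading is the right one: persistence of the band means that MG132 slows the loss of existing protein. If epoxomicin does the same in viable cells, you can report that the variant undergoes proteasome-dependent degradation. Give the half-lives with their uncertainty, and state that they were measured under cycloheximide.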